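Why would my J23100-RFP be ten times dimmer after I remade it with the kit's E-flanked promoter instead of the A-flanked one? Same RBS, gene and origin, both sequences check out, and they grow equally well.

Most likely the new flank has changed the promoter's strength. J23100 is only 35 bases long and starts right at its -35 box, so the fusion site sits where RNA polymerase also makes contact. In CIDAR MoClo, swapping those four bases from A to E is enough to explain a drop of your size, with every part still correct.

- If you need the E flank, copy in the 40 or so bases that precede the promoter in your A construct, minus any assembly sites, or screen for a spacer. Even spacers designed to be neutral change expression unpredictably. Insert 36 random bases between E and the promoter by inverse PCR with two 5'-phosphorylated primers, each carrying 18 degenerate bases, then DpnI digest and blunt ligate. Measure about two 96-well plates of clones, then retest and sequence those matching A, rejecting any with new BsaI or BbsI sites.
- Less likely, transcription from the backbone is boosting A or interfering with E, if you also changed acceptor vector. A strong terminator ahead of the spacer and a bidirectional one after RFP should deal with that.

To check the fix, put the chosen sequence and promoter behind both flanks, then compare fluorescence per OD for three colonies each beside the originals. Use equally aged cultures, because RFP matures slowly. If the gap closes, it was local context, and if it persists, add the terminators.

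If you just need bright cells, go back to the A version, or screen a few other promoters with the E flank, since their usual ranking may not hold there.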